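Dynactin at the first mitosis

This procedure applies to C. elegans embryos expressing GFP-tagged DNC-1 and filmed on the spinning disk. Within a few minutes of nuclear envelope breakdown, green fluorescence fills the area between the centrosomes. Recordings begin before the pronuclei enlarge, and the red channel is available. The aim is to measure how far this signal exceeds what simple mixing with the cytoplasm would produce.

1. Select nonreactive rhodamine-polyethylene glycol (PEG) as the reference. Dextran, the customary permeability probe, becomes concentrated in the spindle area, with similar timing across sizes. A reference enriched f-fold makes the answer f-fold too small, which can conceal dynactin's modest rise.
2. Try 20–40 kDa first, because PEG is bulky for its mass. This is an estimate, so verify that intact pronuclei exclude it.
3. Inject the gonad and allow three hours or more for loading into embryos.
4. Run a tracer-only control, because PEG's neutrality is not widely established. Its spindle-to-cytoplasm ratio should flatten near one, like free GFP in other embryos. Replace the dye or polymer if it climbs clearly higher.
5. Measure both channels with centrosomes masked, since these would inflate the mean. Divide each spindle mean by its whole-embryo mean before pronuclear growth to obtain N.
6. Compute N_DNC-1/N_PEG only after PEG stabilizes, so that entry speed does not distort it. A result above one indicates enrichment but does not establish binding.
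7. Present N_DNC-1 too. A large correction is grounds for retesting the tracer.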